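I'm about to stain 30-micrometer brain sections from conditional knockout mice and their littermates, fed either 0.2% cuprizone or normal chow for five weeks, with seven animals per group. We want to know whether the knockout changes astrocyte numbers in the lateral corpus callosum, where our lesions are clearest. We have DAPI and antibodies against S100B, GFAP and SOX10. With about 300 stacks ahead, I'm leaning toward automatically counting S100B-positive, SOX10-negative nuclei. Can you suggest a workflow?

I would make GFAP your leading candidate. In the region you are sampling, about one GFAP-positive astrocyte in three can lack S100B. Your SOX10 filter removes oligodendroglia but cannot bring those astrocytes back, and a knockout that alters their share could create or conceal a genotype effect. S100B's excellent coverage at the demyelinating midline does not extend to your fields.

1. Test the choice first, since the evidence is limited and your mutants may differ. Put all four stains on spare sections from all four groups, at a constant distance from the midline.
2. Sort SOX10-negative cells into GFAP only (G), S100B only (S) and both (B). Compare (G+B)/(G+S+B) for GFAP with (S+B)/(G+S+B) for S100B. Keep whichever is high and steady across groups, remembering that both overlook double-negative astrocytes.
3. To automate GFAP, segment nuclei in 3D and score the shell around each, requiring continuity with a soma or emerging processes. Reactive fibers also brush past unrelated nuclei.
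4. Compare with blinded manual counts in every group, and count by hand if the script fails.
5. Report marker-positive astrocytes, and obtain an independent marker such as ALDH1L1 before claiming that total numbers changed.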